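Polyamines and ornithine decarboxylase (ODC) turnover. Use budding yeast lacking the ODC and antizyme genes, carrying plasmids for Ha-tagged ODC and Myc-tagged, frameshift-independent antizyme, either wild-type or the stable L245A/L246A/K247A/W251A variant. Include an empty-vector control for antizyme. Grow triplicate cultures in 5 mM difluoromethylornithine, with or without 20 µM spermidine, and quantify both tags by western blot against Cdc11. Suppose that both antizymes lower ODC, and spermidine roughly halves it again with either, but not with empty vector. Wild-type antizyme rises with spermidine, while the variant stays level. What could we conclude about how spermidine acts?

The ODC signal reflects synthesis, loss and recovery, so each step needs following. Spermidine could reduce plasmid expression or speed dilution by growth, but either should also lower ODC with empty vector, which does not happen. Once made, ODC can dimerise, react with difluoromethylornithine or bind antizyme. The inhibitor leaves the tag intact and is present throughout, while antizyme complexes dissociate in SDS, so neither hides ODC from the blot.

ODC could also be clipped or left in the extraction pellet. To explain the result, about half would have to take that route only when both antizyme and spermidine are present. This is much less likely than antizyme's established delivery of ODC to the proteasome.

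Antizyme itself bypasses frameshifting here, so the wild-type rise most plausibly reflects stabilisation. Extra antizyme could explain the wild-type result, but the variant stays level while ODC still halves.

The reasonable conclusion is that spermidine promotes antizyme-dependent ODC loss, most likely degradation, by a route requiring neither frameshifting nor increased antizyme abundance. It probably also stabilises wild-type antizyme. A cycloheximide chase would confirm faster turnover, while showing direct action on the complex or proteasome would require purified components.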